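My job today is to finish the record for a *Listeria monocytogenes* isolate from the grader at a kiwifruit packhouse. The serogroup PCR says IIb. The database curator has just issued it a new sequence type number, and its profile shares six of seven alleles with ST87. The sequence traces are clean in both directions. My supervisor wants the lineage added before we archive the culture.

Most people would start by reading IIb as lineage I, and I only need a glance at the profile to see whether I can do the same. A new sequence type from a fruit facility does catch my attention. Lineage III can be well represented in such places, and some of its members have ORF2819, which makes them type as IIb. If this profile were a singleton, at least two alleles from every known type, I would need a phylogeny before committing myself.

But it matches ST87 at six loci. That puts it in clonal complex 87, an established lineage I group, and members of a complex normally share its lineage. The new number just reflects one changed allele in a familiar background. IIb is also the usual serogroup for that complex, so I have no conflict to resolve.

The ordinary reading stands, and I can skip the tree. I will write "lineage I, CC87, PCR serogroup IIb," note that it is a single-locus variant of ST87, and archive the culture.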